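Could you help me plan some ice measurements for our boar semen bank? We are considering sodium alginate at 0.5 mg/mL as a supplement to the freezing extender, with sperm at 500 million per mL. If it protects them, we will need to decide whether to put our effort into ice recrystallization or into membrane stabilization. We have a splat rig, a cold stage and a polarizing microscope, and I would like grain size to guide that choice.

The standard test compares extender with and without the supplement, and its weakness is that it contains no cells. An additive can look inert that way and still restrain grain growth in a cell suspension. Hyaluronate of about 136 kDa does so with 8% sheep red cells in phosphate-buffered saline: the combination gives grains some 40% smaller, while neither component does anything obvious separately. Whether alginate and sperm behave similarly is an open question, which two extra groups will address.

1. Make up extender, extender with alginate, extender with sperm, and extender with both. Prepare at least three independent sets, splitting a different ejaculate between the sperm groups in each.

2. Use your intended 0.5 mg/mL and 500 million sperm per mL, because a result at another density may not carry over. Handle both sperm groups identically.

3. Prepare a known recrystallization inhibitor in extender, with and without sperm. Cells could obscure a difference, so believe a negative only when both controls show inhibition.

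4. Release 6 μL from about 1.5 m onto a slide at −78 °C. Transfer it to the stage and hold it at −8 °C for 20 minutes.

5. Photograph the ice, average the sizes of the ten largest grains in each field, and calculate one value per preparation.

6. Compare alginate plus sperm with sperm in extender. Separately, compare alginate alone with extender.

These comparisons tell you whether inhibition occurs. They don't reveal its cause or show that it saves sperm.

If alginate acts only or chiefly with sperm present, keep pursuing recrystallization and put sperm in all subsequent assays. If it acts equally in both pairs, use the simpler sperm-free test from then on. If it acts in neither, with both controls working, put your effort into membranes first.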